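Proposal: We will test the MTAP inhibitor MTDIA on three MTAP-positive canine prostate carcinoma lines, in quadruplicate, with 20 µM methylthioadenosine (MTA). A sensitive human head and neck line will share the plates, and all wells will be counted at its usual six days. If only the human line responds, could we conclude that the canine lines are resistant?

Review: Unfamiliar cells are being judged once, on another line's timetable. Until enough time passes, a delayed response looks just like an absent one. In Bacillus subtilis, one energy-depleting compound triggers a stress response within minutes, while another takes hours, probably because it acts indirectly. Sampling on the first schedule misses most of the second response.

Your human control shows that the inhibitor works, but says nothing about how quickly dog cells react. You could therefore underestimate their sensitivity and abandon useful models.

Human prostate lines that seem unresponsive at six days can have nanomolar IC50s by day 12, possibly because they initially compensate by raising MTAP. In dogs this is only a suspicion, so please test it. Keep the MTA, include MTA-only controls, and renew medium and compounds every 48 hours. Count on days 4, 8 and 12, replating so that controls keep growing, and continue if the IC50 is still falling. Exclude only lines that stay flat throughout.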